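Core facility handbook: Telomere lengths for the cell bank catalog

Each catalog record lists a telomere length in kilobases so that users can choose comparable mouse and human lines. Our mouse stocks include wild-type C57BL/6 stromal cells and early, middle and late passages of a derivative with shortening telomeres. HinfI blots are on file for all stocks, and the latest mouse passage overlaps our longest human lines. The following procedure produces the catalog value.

Copying the blot mean into the catalog can overstate short mouse telomeres two- to threefold. Some 10 kb of a mouse fragment is subtelomeric, far more than in humans, so users would pair lines with very different repeat tracts.

1. Measure the digested mouse DNAs fluorometrically and load them equally on one pulsed-field gel. Signal reflects repeat content only when loading is equal.
2. Repeat short samples on a 0.7% constant-field gel, which recovers small fragments that would otherwise be missed.
3. Probe the denatured DNA for telomeres. From background-corrected intensities ODᵢ at sizes Lᵢ, obtain signal I = ΣODᵢ and mean M = ΣODᵢ/Σ(ODᵢ/Lᵢ).
4. Regress M on I for each gel. The intercept S represents a fragment with no repeats. Investigate curvature or disagreement between gels, which can reflect loading errors or interstitial repeats.
5. Enter M − S and its uncertainty as the catalog value, with raw M beside it. Where no series exists, subtract 10 kb and mark the entry approximate. That default rests on C57BL/6 and HinfI, so other strains or enzymes need recalibration.
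6. Derive human entries using their own offset or sequencing, so that every record lists repeat length.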